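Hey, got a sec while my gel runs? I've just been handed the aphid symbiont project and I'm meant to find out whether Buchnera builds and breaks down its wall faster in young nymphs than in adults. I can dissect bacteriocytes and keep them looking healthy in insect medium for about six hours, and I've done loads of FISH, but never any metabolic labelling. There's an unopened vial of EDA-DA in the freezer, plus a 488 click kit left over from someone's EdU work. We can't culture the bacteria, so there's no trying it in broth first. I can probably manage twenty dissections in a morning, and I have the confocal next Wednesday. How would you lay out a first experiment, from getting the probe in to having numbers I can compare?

Use Wednesday to establish that the probe gets in, with a small chase alongside. Your EdU kit should work, since its dye azide reacts with EDA-DA's alkyne, but make the reducing additive fresh.

1. Dissect ten nymphs and ten adults a day or two beforehand. Remove embryos, which carry their own Buchnera, and pool bacteriocytes by age.
2. Pulse with 1 mM EDA-DA for two hours, keeping some of each pool probe-free for background.
3. Fix half immediately in 4% paraformaldehyde for 20 minutes. Wash the rest three times, chase for three hours with 10 mM D-Ala-D-Ala, then fix.
4. Permeabilise in 0.2% Triton for 15 minutes, block with BSA, click everything together for 30 minutes and add DAPI. BSA-coated tips reduce cell losses.
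5. Image five to ten bacteriocytes per condition at matched settings and depth, outlining Buchnera from DAPI and expanding the outlines to include the wall.

Background-subtracted signal after the pulse estimates building, but the chase shows only net loss. Little loss may mean slow turnover, or retained probe refilling the wall despite the D-Ala-D-Ala. Before comparing breakdown, add a one-hour chase with a reversible synthesis inhibitor, then an hour without inhibitor or probe. Signal that falls and returns reveals hidden turnover. You'll need to find a drug that blocks labelling first, since Buchnera generally lacks MreB, the target of A22, and β-lactams and D-cycloserine allow incorporation.

Uptake can also differ with age. For the real comparison, repeat on three mornings, counting each pool as one replicate.

If nothing labels, try 2 mM for five hours, then feeding the probe in artificial diet for a day or two, which also allows longer chases.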